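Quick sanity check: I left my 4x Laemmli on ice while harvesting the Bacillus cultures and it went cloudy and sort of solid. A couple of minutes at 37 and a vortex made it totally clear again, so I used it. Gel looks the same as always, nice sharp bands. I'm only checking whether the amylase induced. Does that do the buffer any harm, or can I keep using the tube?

It does no harm, so keep using the tube. SDS comes out of solution in the cold, especially at 4x, and warming until it is completely clear is exactly the right fix.

Leave it on the bench during your next harvest, and always redissolve any precipitate before pipetting so each sample gets the full amount of SDS. If it contains DTT or mercaptoethanol, keep long-term aliquots at −20 °C, since those lose strength at room temperature.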